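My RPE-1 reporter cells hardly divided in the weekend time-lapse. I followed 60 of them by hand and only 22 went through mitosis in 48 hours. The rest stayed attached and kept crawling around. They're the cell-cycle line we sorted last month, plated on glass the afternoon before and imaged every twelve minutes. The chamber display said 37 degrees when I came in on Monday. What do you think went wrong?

My best bet is phototoxicity. Healthy RPE-1 cells divide about every 18 to 24 hours, so nearly all should have divided, and modest light stress can cause a p53-dependent arrest in which they keep crawling. I'd consider these causes, in order:

1. The light dose was too high. Suspect this if divisions happened early and then tailed off. Cut the dose about fourfold, especially violet and blue, using lower power, 2x2 binning and a single plane. Autofocus in transmitted light and leave out any live DNA dye.

2. The chamber conditions were off. The display doesn't report the medium's temperature, so put a probe in a dummy well. Purple medium suggests CO2 loss, and reduced volume means evaporation. Check the gas supply and humidifier, and fill spare wells with water.

3. The plating didn't suit them. Few divisions from the start would fit poor settling on glass, while a crowded final frame suggests contact inhibition. Coat with fibronectin at 5 to 10 µg/mL, plate two days ahead, and start at 20 to 30% confluence in fresh medium with 10% serum.

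4. The sorted line grows poorly. Compare its doubling time with the parent's and test for mycoplasma. If it is clean but slow, re-sort for moderate expression.

Start with the movie you have by plotting when the 22 mitoses happened and checking the reporter in the other cells. Early divisions followed by daughters stuck in G1 suggest stress accumulating on the microscope.

Then run a 24-hour test with your original settings, reduced light and no imaging in separate wells, plus matching glass and plastic cultures in the incubator. Finish with 10 µM EdU for 30 minutes. If labeling drops only in imaged wells, it's the light. A drop across the whole stage plate implicates the chamber, a drop on all glass implicates plating, and low labeling everywhere points to the line, in which case I'd thaw an earlier vial.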